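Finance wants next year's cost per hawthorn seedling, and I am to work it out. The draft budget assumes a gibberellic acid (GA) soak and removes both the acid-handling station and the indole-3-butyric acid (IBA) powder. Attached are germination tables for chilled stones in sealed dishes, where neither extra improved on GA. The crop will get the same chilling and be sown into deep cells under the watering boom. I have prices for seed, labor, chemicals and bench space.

The dishes were sealed, but the crop will sit under a watering boom. With a stony endocarp, that change can overturn the treatment ranking. GA may need a scarified wall to get in before it leaches, and IBA may be a mold problem only where nothing dries. These are untested explanations, and the evidence isn't from hawthorn, but I shouldn't close the acid station without checking.

Cost per seedling equals cost per sown cell divided by live seedlings per cell. If the cheap treatment halves the yield, it nearly doubles the unit cost. I therefore need yields from actual cells.

First, I'll use the tables to pick doses and look at every combination, because an average can conceal acid helping in one pairing and hurting in another. I'll also calibrate acid time on our stones.

Then I'll allocate about 70 stones each to no pretreatment, acid, GA, IBA, acid with GA, and the complete set. All will get our usual chilling, mix and boom schedule. Including the complete set is essential, even though it earned nothing in the lab.

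Trained staff will do the acid step first, so that it cannot destroy the hormones, and then neutralize, wash and dry. The GA soak comes later, followed by draining and drying. IBA is the final application, since soaking would strip it off.

I'll record emergence for two months at minimum, and longer while hawthorn keeps appearing. A binomial model of live seedlings out of stones sown, with a treatment-by-setting interaction for dishes versus cells, will show whether the effects carry over. Empty trays throughout would call for a viability test.

Finally, I'll cost each treatment using its cell yield. A single step may still prove cheapest. Any earlier sowing should follow our past soil records, with small comparison groups alongside. For now, finance gets a provisional range with acid and IBA still funded.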